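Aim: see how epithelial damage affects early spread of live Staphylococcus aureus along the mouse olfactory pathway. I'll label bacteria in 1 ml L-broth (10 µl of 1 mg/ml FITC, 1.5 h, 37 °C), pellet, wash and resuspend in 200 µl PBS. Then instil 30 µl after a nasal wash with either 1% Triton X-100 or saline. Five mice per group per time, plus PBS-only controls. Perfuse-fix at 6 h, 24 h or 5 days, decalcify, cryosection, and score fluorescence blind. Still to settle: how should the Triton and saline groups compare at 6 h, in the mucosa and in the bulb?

I'll follow the dye from the tube onward. It starts at about 10 µg/mL in near-neutral broth, where much will react with peptides or remain unreacted and be washed away. Could the remainder kill the bacteria? That would take heavy modification or a toxic solvent level, and this is light labelling with only 1% carrier solvent. I expect them to survive, which plating against a mock-labelled sample would confirm. Competition from broth will reduce brightness, but even a thousandth of the dye shared among a billion cells gives roughly ten thousand molecules each. I'd check a fixed smear against tissue autofluorescence and decalcify in neutral EDTA.

Once instilled, many bacteria will be trapped in mucus, swallowed or inhaled. Those remaining can dilute their label by dividing, or leave fluorescent debris inside phagocytes. That matters considerably by five days, but six hours allows only a few divisions at most, so labelled cocci should remain recognisable. Processing will mainly remove loose luminal bacteria while retaining those within tissue. Triton disrupts both clearance and the epithelial barrier, exposing nerve bundles that lead a short distance to the bulb.

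At 6 hours, I therefore expect Triton-treated mice to show more fluorescent bacteria within the epithelium and lamina propria, with a smaller number probably reaching the bulb's outer nerve layer. Saline-treated mice should show mostly surface or luminal signal, with little or none in the bulb. Establishing that the bacteria there are still alive would require culture from separate, unfixed tissue.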